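A protein that still pulls down RNA in the detergent Empigen might hastily be declared to touch that RNA. But the exon junction complex locks around RNA and stays assembled in this detergent, so even its indirectly bound subunit Y14 recovers the RNA without crosslinking.

It would be equally hasty to expect a detergent gel to strip DNA from p53 protein lightly fixed with glutaraldehyde, which barely reacts with duplex DNA. On cold gels, short DNA stays aboard by unknown means. Each mistake underrates how much a securely held signal can endure.

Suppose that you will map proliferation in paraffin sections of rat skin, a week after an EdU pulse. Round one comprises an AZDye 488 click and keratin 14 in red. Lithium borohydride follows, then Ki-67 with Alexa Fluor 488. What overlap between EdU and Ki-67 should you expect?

Here too, a stringent step is expected to clear something tightly attached, and may not. Borohydride replaces the detergents, and clicked dye the retained nucleic acid. This survivor, however, would be mistaken for the next stain, inflating overlap toward 100% and making resting cells look active.

In mouse paraffin tissue, clicked AZDye 488 stays bright through repeated bleaching that removes similar antibody dyes. The mechanism is unknown, so suspect it in rat and check.

1. Image a clicked test section, treat with 1 mg/mL borohydride for 15 minutes, and reimage at identical settings.
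2. Subtract background from both readings and divide the second by the first to obtain the surviving fraction.
3. Unless that is negligible, keep all later markers out of green.
4. If Ki-67 needs green, image it, bleach and confirm its removal before clicking.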